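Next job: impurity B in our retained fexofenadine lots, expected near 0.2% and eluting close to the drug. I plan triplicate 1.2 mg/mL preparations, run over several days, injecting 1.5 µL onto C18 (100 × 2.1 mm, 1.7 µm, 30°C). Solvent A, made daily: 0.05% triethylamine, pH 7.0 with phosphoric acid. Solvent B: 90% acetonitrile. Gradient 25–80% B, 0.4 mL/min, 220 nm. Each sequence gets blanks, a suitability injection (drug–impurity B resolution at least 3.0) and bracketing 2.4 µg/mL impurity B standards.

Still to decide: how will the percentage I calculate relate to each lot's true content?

The calculated percentage should track each lot's true content directly. The 2.4 µg/mL standard equals 0.20% of the sample concentration, so impurity B (%) = 0.20 × sample peak area / mean standard area, adjusted for actual weights and standard purity. No response factor is needed because the standard is impurity B itself.

Could day-to-day drift bury the peak under a drug peak 500 times larger? Small changes in pH, temperature, flow or solvent composition will move retention times, but impurity B is the meta isomer of fexofenadine, with nearly the same ionisation behaviour, so the two should move largely together. Hiding it would take a major loss of separation. Every sequence must show resolution of at least 3.0, twice the usual baseline criterion, so a bad batch of solvent A would fail suitability before any result was accepted. The bracketing standards would expose drift within a run.

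The direct reading holds. Triplicate means from passing sequences estimate true content within ordinary analytical error, roughly 0.01 percentage points at this level.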